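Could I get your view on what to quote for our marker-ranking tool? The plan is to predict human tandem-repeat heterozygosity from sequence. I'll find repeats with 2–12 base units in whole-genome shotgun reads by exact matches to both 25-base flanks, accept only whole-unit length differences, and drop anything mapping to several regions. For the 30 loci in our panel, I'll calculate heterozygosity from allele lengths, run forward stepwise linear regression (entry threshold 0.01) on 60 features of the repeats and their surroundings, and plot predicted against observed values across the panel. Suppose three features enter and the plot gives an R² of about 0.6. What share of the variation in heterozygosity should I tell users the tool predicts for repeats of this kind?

If users found the rankings poor despite clean mapping and a convincing plot, where would I look? Requiring both flanks in one read favours short alleles, and shallow coverage makes heterozygosity noisy. Those could matter for long or thinly covered repeats, but I see a larger problem that no read filter can detect: the same 30 loci choose the features, fit them and score them.

Does the 0.01 threshold protect me? With 60 roughly independent, useless features, I'd have about a 45% chance of admitting at least one. At this sample size, each entrant must explain roughly 22% of the remaining variance, so any three that enter produce an R² of at least about 0.53. Three entries suggest there may be some real signal, but 0.6 is barely above what the selection rule guarantees. Adjusted R², about 0.55, ignores that search too.

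I wouldn't quote any predictive share yet. The true figure is probably well below 60% and could be near zero. I'd cross-validate with the entire feature selection repeated inside each fold or, better, freeze the model and test it on a few hundred new loci. I'd then quote that out-of-sample R² with its interval, describing 0.6 only as the training fit.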